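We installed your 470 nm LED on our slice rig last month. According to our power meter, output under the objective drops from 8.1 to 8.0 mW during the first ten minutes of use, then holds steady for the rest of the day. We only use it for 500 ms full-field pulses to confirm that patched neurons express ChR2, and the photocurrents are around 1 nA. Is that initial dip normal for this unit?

Yes, a dip of about 1% that then levels off is normal LED warm-up. Output falls slightly as the chip heats, then stabilizes once the heat sink reaches its working temperature.

It won't affect your experiments. A 1 nA photocurrent is unmistakable evidence of ChR2 expression, and 8 mW through an objective is probably near saturation anyway, so the current will change even less than the light does. You can start recording as soon as you switch on, with no adjustment or warm-up period.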